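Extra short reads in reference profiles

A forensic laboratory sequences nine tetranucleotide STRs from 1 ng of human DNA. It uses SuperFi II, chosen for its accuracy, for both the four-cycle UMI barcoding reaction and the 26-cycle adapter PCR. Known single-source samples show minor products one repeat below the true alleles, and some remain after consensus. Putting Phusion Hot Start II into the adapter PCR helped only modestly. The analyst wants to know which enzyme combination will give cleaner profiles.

The telling detail is that SuperFi II is still in the barcoding reaction. Changing the step with more cycles seems logical, but the first four can have the greater effect on stutter, even before consensus. Slippage there can also spread through a UMI family and become its consensus sequence.

Fidelity ratings concern substitutions and will not identify the better enzyme. Both of these polymerases proofread and have DNA-binding domains, yet barcoding with Phusion may halve stutter. Expect consensus to bring either enzyme's stutter down to about a third without closing the relative gap.

1. Set up 10 µL barcoding reactions with 0.1 U Phusion Hot Start II, its buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng DNA. Run four cycles, annealing for six minutes near 59 °C.
2. Barcode the same reference DNAs with SuperFi II in parallel, and give both sets the same adapter enzyme.
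3. Determine what share of reads belongs to the STRs. Scarce enzyme and primers suit some polymerases poorly, and alternatives such as Immolase or AccuPrime Taq HF can yield few usable reads and more substitutions.
4. Count n−1 products, n+1 products and other errors at each locus, and express each count as a fraction of all reads assigned there. Recalculate after consensus, keeping families with three or more reads.
5. Open the families whose consensus is wrong. If none of their reads carries the true sequence, barcoding is the likely source.
6. Settle the barcoding enzyme, and then tune the adapter enzyme, expecting a smaller gain.
7. Set new stutter thresholds, and measure them again after any change of enzyme or lot.

Support for this ranking is limited, and SuperFi II's stutter can vary between laboratories, possibly because of lots. Let your own parallel reactions decide, especially with different repeat lengths or cycling conditions.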